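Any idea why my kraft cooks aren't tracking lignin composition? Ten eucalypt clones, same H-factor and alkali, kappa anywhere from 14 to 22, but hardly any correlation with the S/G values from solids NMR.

I would suspect the S/G values first, since solids NMR can misrank eucalypts. These are the causes I would check, in order:

1. Polyphenols may be counted as G. Tannins and kino overlap the 144 to 148 ppm region and vary between clones. Extract with 70% aqueous acetone and then hot water, and rerun. Stubborn kino may need dilute alkali. Free phenolic S units also fall there, so S can read low even in clean wood.

2. Lignin content and extractives may outweigh composition. Plot kappa against Klason plus acid-soluble lignin, and against extractives. Check residual effective alkali too, and raise the charge if some cooks finish below about 5 g/L as NaOH.

3. Hexenuronic acid may be masking the trend. It often contributes 3 to 6 kappa units in eucalypt pulp. Measure it and subtract about one unit per 11.6 mmol/kg.

4. Impregnation may differ with density and chip thickness. If high kappa comes with more rejects, screen to 3 to 5 mm thickness and impregnate longer.

The quickest test is pyrolysis GC/MS or thioacidolysis on extracted wood from the two highest and two lowest kappa clones. If that separates them, remeasure all ten that way. Duplicate a few cooks as well, because with ten clones you need a correlation of about 0.63 to reach significance.

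If your ratios come from softwood subtraction, they may be compressed, though that alone should leave the ranking roughly intact. Fitting the S and G peaks with only amplitudes free can restore the spread, but not always, so check against those four clones.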